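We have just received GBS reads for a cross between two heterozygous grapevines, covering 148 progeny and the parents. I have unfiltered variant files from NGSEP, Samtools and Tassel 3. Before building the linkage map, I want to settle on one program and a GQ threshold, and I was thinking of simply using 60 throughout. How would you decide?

GQ scales differ, and even strict thresholds can pass false heterozygotes that make monomorphic sites look variable. Checking only mapping markers hides this, so audit each entire file.

1. At several thresholds, compute heterozygosity and minor allele frequency for sites at least 80% called.
2. Label heterozygosity under 0.2 as AA×AA and over 0.8 as AA×aa. Label the remainder AA×Aa, or Aa×Aa if the frequency exceeds 0.37.
3. Count parental and progeny calls impossible under each label, including every minor-allele call in AA×AA.
4. Plot monomorphic and segregating-site errors separately against total segregating-site calls, and choose at matched yield.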